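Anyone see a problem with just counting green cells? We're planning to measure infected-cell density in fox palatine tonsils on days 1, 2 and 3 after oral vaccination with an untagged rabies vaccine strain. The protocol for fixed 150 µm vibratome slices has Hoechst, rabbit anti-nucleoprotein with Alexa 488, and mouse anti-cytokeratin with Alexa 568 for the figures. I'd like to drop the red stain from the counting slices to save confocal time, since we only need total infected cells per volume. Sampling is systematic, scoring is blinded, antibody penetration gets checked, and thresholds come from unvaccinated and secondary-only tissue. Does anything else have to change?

An infected tonsil cell is fixed with nucleoprotein in its cytoplasm, sliced, and left in antibody solution. Because the vaccine is untagged, the cell becomes specifically green only if the rabbit antibody and its secondary reach it. Neither binding step depends on the mouse antibody or Alexa 568. A cell in the middle of a 150 µm slice could be missed through poor penetration, but that is already being checked, and omitting cytokeratin does not make access harder.

Under the microscope, the cell appears as green cytoplasm or several inclusions spread across optical sections. It must be counted once and distinguished from infected neighbours. Hoechst supplies the nucleus to which that signal is assigned. Cytokeratin might occasionally help with an outline, but it labels filaments throughout adjoining epithelial cells and leaves leukocytes unmarked, so it would not provide a general cell boundary.

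An uninfected neighbour could also look green, since tonsils contain autofluorescent macrophages, crypt debris and cells that bind antibodies nonspecifically. Secondary-only tissue captures endogenous fluorescence and secondary binding, while unvaccinated tissue adds any off-target binding by the primary. The thresholds therefore address these signals without relying on red. Nor would cytokeratin have settled whether a green cell was truly infected, as it reports only cell type.

The cell must finally fall within a sampled field and be divided by a volume. Early infection is likely to be patchy and concentrated near the epithelium, which would matter if red staining were used to choose the fields. Systematic sampling removes that dependence, and blinding protects the comparison between days. Tissue volume can be delimited from the nuclear stain and stack dimensions. What is lost is the ability to classify counted cells as epithelial or express them per epithelial volume, and neither is the stated measurement.

Drop the red stain from the counting slices and retain it for the figures. The rest of the protocol can stay as it is.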